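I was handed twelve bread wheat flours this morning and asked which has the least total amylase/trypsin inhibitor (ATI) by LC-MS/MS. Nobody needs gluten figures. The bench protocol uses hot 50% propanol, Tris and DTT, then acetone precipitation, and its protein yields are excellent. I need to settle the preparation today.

Those yields tell me little, because ATIs are a small, salt-soluble fraction. This protocol probably under-recovers 0.19, 0.53 and WASI without gaining CM types, so a flour rich in dimeric inhibitors could falsely rank lowest. I will instead extract 50 mg twice at room temperature, for 30 minutes each, using 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, then vacuum-dry the pooled supernatants. Since labs disagree about which extraction wins, I will first prepare three flours both ways in replicate and compare every ATI.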